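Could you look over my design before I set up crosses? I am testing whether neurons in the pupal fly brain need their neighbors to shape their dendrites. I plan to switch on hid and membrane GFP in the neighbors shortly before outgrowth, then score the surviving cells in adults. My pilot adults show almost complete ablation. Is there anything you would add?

Measure removal during outgrowth. Death and clearance can take days, so half the membrane signal may linger two days after onset, potentially preserving contact cues despite excellent adult ablation. That estimate is thinly supported, so check your own cells.

Include another driver starting at least 36 hours before outgrowth. Image early, midway and late in growth, calculating R = mean GFP / mean neuropil counterstain at matched locations. Loss is 1 − mean R(ablated) / mean R(same-stage control). Use the driver with the greatest loss during growth that preserves tissue organization.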